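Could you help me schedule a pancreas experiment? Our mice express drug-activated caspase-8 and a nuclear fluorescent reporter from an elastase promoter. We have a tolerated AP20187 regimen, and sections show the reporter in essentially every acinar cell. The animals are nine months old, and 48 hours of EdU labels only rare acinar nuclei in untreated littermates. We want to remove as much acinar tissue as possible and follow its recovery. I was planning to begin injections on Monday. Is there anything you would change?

Monday is fine. Starting age becomes a concern when an organ is still in its developmental burst of division, as the zebrafish pancreas is during the first week. Immature cells can then probably switch on the transgene after dosing ends and refill the tissue, so one waits for proliferation to fall. Your mice are mature, and their EdU labeling shows that the tissue is already quiet. Postponing would gain you nothing.

Randomize littermates to your established regimen or vehicle, balancing the sexes. Collect pancreata at the end of dosing, a few days later when dead cells have had time to clear, and at intervals through recovery. Give EdU for 48 hours before each collection.

Count intact reporter-positive nuclei, since fluorescent debris can look like living tissue, and divide treated acinar volume by the matched vehicle value. Confirm the loss with elastase and trypsin qPCR. Monitor body weight throughout, because losing acinar tissue impairs digestion. You can then measure recovery from the lowest point of the curve in the ordinary way.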